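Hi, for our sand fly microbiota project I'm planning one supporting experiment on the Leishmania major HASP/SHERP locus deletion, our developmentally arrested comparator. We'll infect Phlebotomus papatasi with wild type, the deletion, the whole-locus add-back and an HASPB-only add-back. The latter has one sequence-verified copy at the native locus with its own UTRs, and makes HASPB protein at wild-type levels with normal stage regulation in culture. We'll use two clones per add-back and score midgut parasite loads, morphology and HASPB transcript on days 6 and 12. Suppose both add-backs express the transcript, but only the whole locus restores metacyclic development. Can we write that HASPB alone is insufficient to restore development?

The claim requires that HASPB was actually supplied in the fly and still failed to rescue. Much of your design supports that reading. The whole-locus add-back shows that the defect is reversible and belongs to the locus, two clones make a clonal accident unlikely, and a verified single copy with normal expression in culture rules out a broken coding sequence or gross dosage error.

The gap is that your protein evidence comes from culture, while your midgut evidence is RNA. Leishmania transcribes its genes polycistronically and regulates them largely through RNA stability, translation and protein turnover, so transcript is a weak guarantee of protein. Native UTRs and position help, but the gene has been separated from the rest of its locus, and differentiation in culture does not reproduce the signals of the midgut. The construct could make HASPB normally in a flask and little or none in the fly. Both clones would share that failure, and you would obtain exactly the result you describe even if properly expressed HASPB were sufficient.

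That is a realistic alternative in this organism, and none of your planned readouts excludes it. You can address it using the same dissections, by staining midgut smears for HASPB on days 6 and 12, with wild type and the whole-locus add-back as positives and the deletion as the negative. Compare matching morphological stages, because HASPB rises as development proceeds and arrested parasites might lack it simply because they are arrested.

On transcript alone, I would not write that HASPB is insufficient. Add the staining, and make the claim if the HASPB-only parasites show comparable protein in the fly yet remain arrested. If the protein is low, absent or unmeasured, write that the HASPB-only construct did not restore development, leaving the sufficiency of the protein open.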